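When does a trusted recipe stop being a fair test?

Arabidopsis seedlings grow less when given an immune-triggering peptide, even in their customary sugary medium. Poppies in that medium can seem insensitive, yet respond without the sugar, which possibly offsets the cost of defence.

Artificial lipid membranes seal across a hole primed with hexadecane and silicone oil. A lipid-polymer blend can leak with that mixture, possibly because leftover oil disturbs its packing, and needs hexadecane alone. In both cases, the newcomer is blamed for conditions that suited its predecessor.

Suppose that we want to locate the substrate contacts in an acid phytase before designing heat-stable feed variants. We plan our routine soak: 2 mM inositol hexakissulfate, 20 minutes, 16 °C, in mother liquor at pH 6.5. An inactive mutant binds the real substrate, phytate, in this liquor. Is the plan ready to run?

The sulfated mimic is our newcomer, and pH is our sugar or oil. Phytate binding cannot vouch for it, since its potency can fall about a hundredfold from pH 3.0 to 5.5. Expect an empty site. That expectation rests on one enzyme, so let measurements guide the revision:

1. Measure IC50 from pH 6.5 down to about 3, at fixed substrate concentration.
2. Prepare fresh, strong buffer at the most inhibitory pH the crystals tolerate, with ligand near its solubility limit.
3. Soak for 10–25 minutes. A starting recipe is 0.6 M glycine pH 3.0, 20% PEG 3350, 20% glycerol and 9 mM inhibitor.
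4. Cryoprotect by raising only PEG and glycerol, to 22% and 30%.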